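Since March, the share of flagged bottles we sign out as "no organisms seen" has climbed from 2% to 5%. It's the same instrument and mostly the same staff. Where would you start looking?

Start with the subculture results for those bottles, before and after March. If the extra ones are sterile, you have more false flags, which is my bet. If they grow, microscopy is missing organisms.

1. For sterile bottles, check for a new bottle lot or type, then overfilling, since blood cells produce CO2 too. Sort by lot and ward, and weigh a sample. Swap a suspect lot and notify the manufacturer, or reinforce the 10 mL limit.

2. Look at white cell counts. A few patients with marked leukocytosis can contribute many bottles, so recount by patient.

3. Plot flags by rack and time, and compare them with temperature and service logs. Clusters suggest a faulty rack, unstable room temperature or a software change, and warrant an engineer's visit.

4. If ordinary organisms grow, have an experienced reader review the original slides. Organisms found on review point to training. Otherwise, compare fresh reagents and methanol fixation with your current method, using a known positive bottle. If the growth is mainly yeast, check whether candidaemia has risen before blaming technique, since Candida albicans can escape even a well-made smear and a second stain.

5. If growth curves look convincing but plates stay sterile, try acridine orange and extended anaerobic and microaerobic culture, then 16S sequencing if needed.

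Check the absolute counts as well, because fewer true positives would raise the percentage by itself. Meanwhile, keep subculturing every smear-negative bottle and returning it to the instrument promptly.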